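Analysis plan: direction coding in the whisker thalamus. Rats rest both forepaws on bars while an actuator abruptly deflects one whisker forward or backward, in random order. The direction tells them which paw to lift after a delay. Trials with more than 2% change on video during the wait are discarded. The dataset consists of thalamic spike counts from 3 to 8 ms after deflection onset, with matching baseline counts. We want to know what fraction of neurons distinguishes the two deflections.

The natural first step is to compare each neuron's counts between directions, and here that is the right analysis.

Brief tuning after a cue needs more scrutiny when the animal has had time to react. Tiny movements specific to the instruction can then pass a video threshold and add motor or feedback activity, so one would first try decoding the instruction from each animal's residual motion. Our counts end at 8 ms, while the first sensory volley is still arriving and before a rat could turn the cue into a paw movement. Random ordering also prevents anticipatory posture from tracking the coming direction. Motion decoding is therefore unnecessary for this question.

For each neuron, we will calculate the difference in mean count between directions and test it by permuting direction labels within the session. We will control the false discovery rate at 5% and report the selective fraction and effect sizes for each rat. Reliable differences will be interpreted as sensory tuning to deflection direction.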